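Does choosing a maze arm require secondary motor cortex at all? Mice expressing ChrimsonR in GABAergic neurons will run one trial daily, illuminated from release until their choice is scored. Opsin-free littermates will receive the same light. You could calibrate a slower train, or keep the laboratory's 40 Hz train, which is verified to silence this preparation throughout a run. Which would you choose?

Model answer: Effects of light alone are covered by the opsin-free littermates.

The plan resembles those in which a treatment outlives its window and a later failure is dated too early. Fast ChrimsonR trains can indeed leave cortex inhibited after the light ends, for unknown reasons. That is why epoch-specific work uses the lowest fully silencing rate, often about 10 Hz in motor cortex and 20 Hz in the superior colliculus.

To mislead, however, the residual inhibition must overlap something that is measured. Here the choice has been scored before the light stops, and the next trial is a day away. Inhibition may well linger, but it cannot change a choice already made. Keep the verified 40 Hz train and compare choices between the groups.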